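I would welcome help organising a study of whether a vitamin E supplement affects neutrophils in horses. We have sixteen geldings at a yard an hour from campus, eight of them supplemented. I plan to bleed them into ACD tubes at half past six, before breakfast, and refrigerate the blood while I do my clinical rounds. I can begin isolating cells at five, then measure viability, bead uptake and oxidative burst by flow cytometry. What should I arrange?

Arrange a driver and someone to receive the blood that morning. Your plan stores it for over ten hours, and neither cold nor ACD can be trusted to stop neutrophil apoptosis. In cattle blood, expect roughly a third of neutrophils to be apoptotic by twelve hours, with a weakened burst.

1. Start isolation by half past nine, three hours after the first bleed. An hour of travel, half an hour for packing and handover, and a half-hour margin leave one hour for bleeding. Split the horses over two mornings if necessary.
2. Alternate supplemented and control horses and record every delay, since phagocytosis can shift even within three hours.
3. Validate the timing first, because it comes from a small amount of cattle work. Process paired tubes immediately and at your longest delay, comparing function and viability.
4. Use a granulocyte marker, annexin V and propidium iodide, excluding only debris by scatter. Divide double-negative neutrophils by all neutrophils, and count how many preparations reach 80%. Shorten the wait if storage causes failures.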